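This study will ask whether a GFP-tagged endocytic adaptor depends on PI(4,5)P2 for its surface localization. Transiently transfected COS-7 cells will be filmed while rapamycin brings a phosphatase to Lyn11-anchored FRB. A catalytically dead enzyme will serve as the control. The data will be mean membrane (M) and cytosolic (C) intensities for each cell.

We will first compare unnormalized L = 100 × M/(M + C) in untreated cells with and without the anchor, matched for expression, total DNA and time after transfection. This anchor lowers localization of at least one peripheral protein. Such a loss would escape both the dead-enzyme control, which contains it, and baseline normalization, which resets it to 100%.

If the adaptor's L is reduced, a negative rapamycin result will be reported as inconclusive. We will then assess dependence without the anchor, using 14 hours of constitutively active 5-phosphatase IV against inactive enzyme and adaptor alone.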